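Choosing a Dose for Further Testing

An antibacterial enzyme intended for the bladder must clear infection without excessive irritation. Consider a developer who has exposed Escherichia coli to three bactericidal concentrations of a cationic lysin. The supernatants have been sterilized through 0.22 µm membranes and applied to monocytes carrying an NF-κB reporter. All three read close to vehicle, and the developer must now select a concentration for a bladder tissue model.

Calling all three doses noninflammatory could be wrong, because the membrane can remove the entire stimulus, possibly as lysin-bound aggregates. Repeat the assay with unfiltered lysate, running its filtrate alongside only for comparison. Establish sterility first by plating 100 µL, with residual lysin neutralized, and requiring no colonies after at least overnight incubation at 37°C. Select the dose from the unfiltered responses, provided the monocytes remain viable, since the tissue will encounter all the debris. Evidence for this loss is limited, and the paired readings show whether it affects your enzyme.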